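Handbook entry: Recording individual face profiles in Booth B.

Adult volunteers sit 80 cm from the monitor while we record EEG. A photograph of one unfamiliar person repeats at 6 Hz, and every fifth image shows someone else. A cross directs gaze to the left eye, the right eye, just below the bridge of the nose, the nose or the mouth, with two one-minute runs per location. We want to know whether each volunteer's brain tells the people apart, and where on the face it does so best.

A quick session with small faces would label ordinary volunteers as poor discriminators and give them preferences they may not have. At 3°, expect only about one in seven to pass at all five locations, with no assurance that gaze matters less.

1. Make the face itself at least 9.4 cm tall, and check it with a ruler. This gives 6.7° at 80 cm, from height = 2 × distance × tan(angle/2). This step matters most, because detection falls with smaller faces and gains little with larger ones.
2. Forecast the yield as p^k, for detection rate p and k locations. With p near 0.85, five locations conservatively give a little under half passing throughout, so some misses are normal.
3. Run all five locations, since individuals differ. If time allows only one, use the point just below the nasion, at the bridge of the nose, and expect roughly 15% to miss. Evidence that this point is best is thin.
4. Choose harmonics of 1.2 Hz from the group spectrum, skipping multiples of 6 Hz because they reflect general visual stimulation. For each person and location, sum the segments centered on those harmonics and pool occipitotemporal channels.
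5. Calculate z = (target amplitude − noise mean)/noise SD, and accept z > 1.64. Use about 20 surrounding bins, dropping the adjacent and two most extreme bins to limit leakage and outliers.
6. Inspect the 6 Hz peak for synchronization only. It survives even when faces are too small.
7. Set aside any size at which most volunteers fail somewhere, since noise could drive the rankings. Otherwise, flag a location whose baseline-corrected amplitude exceeds that person's median by 2.5 scaled median absolute deviations.
8. Repeat recordings to confirm preferences, and try other locations before reporting weak discrimination. Responses near threshold can pass one day and fail the next.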